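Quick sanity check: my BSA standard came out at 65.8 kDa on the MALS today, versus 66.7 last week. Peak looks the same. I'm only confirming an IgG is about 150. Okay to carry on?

Yes, carry on. BSA monomer is about 66.4 kDa, so both readings are within 1% of the expected mass, which is ordinary run-to-run variation for MALS. An error that size would move your IgG by only 1 to 2 kDa, so there is no need to recalibrate.

Use the same buffer and flow rate, with a dn/dc of 0.185 mL/g. If you take concentration from UV, remember to change the extinction coefficient from BSA's to the antibody's, typically about 1.4 mL/(mg cm). A result of roughly 145 to 155 kDa, flat across the middle of the main peak, is what you want.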